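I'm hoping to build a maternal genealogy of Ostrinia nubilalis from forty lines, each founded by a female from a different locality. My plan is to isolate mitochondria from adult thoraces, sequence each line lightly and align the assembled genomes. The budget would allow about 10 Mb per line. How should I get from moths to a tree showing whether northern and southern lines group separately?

Your tree needs well-covered assemblies, and on that budget they depend on extracting the right fraction. In this species, a cleared homogenate spun at 6,000 × g drops a pellet heavy in nuclear DNA, so sequencing it would leave gaps at the sites you need. Spinning the leftover liquid harder gives a mitochondrial-to-nuclear ratio hundreds of times better.

For each line, disrupt three thoraces in 1 mL of ice-cold 10 mM Tris-HCl, pH 7.8, containing 0.32 M sucrose and 1 mM EDTA. Use 10-minute spins at 4 °C. Remove debris at 1,000 × g, spin the supernatant at 6,000 × g, and then take that supernatant to 13,000 × g. Make the library from the final pellet.

About a quarter of your 10 Mb should be mitochondrial, giving over 150-fold coverage of a 15 kb genome. Unenriched DNA would give less than sevenfold.

Assemble and align those genomes, fit a maximum-likelihood tree with bootstrapping, and judge the north–south split by its branch support.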